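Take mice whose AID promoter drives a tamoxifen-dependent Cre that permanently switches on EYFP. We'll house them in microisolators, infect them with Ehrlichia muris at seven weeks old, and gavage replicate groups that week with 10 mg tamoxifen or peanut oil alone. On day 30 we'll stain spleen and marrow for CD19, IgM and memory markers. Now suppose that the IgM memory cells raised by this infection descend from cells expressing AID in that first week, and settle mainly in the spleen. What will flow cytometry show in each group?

A cell becomes fluorescent only if it expresses the AID-driven Cre while tamoxifen is present. The recombination is inherited, so its descendants stay EYFP-positive after AID is switched off. AID expression does not oblige a cell to switch class, so labelled cells can remain IgM-positive.

One concern is that AID is also expressed independently of this infection. Mice in microisolators still have gut flora and chronic germinal centres, and tamoxifen will label those cells too. To obscure the result, they would have to supply a splenic memory population comparable to that raised by Ehrlichia. This is unlikely in young mice given a brief pulse, since most splenic B cells are naive and AID-negative, the background is concentrated in gut lymphoid tissue, and E. muris provokes a large splenic response. The oil group measures only tamoxifen-independent recombination, so uninfected, tamoxifen-treated mice would be needed to quantify this background, but it should not change the pattern.

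Timing is a smaller concern. Tamoxifen and its active metabolites persist for several days after 10 mg, so labelling may extend into the second week. That blurs the end of the window, but the supposed first-week precursors will still be marked.

On day 30, the tamoxifen group should therefore show a distinct EYFP-positive, CD19-positive, IgM-positive population in the spleen, bearing memory markers such as CD73, CD80 and PD-L2, often with CD11c. Only a fraction of the IgM memory pool will be labelled, because recombination is incomplete. Marrow should contain far fewer labelled memory cells, although some EYFP-positive plasmablasts or plasma cells with reduced CD19 may appear there. The oil group should have a similar, mainly splenic IgM memory population, but little or no EYFP in either tissue.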